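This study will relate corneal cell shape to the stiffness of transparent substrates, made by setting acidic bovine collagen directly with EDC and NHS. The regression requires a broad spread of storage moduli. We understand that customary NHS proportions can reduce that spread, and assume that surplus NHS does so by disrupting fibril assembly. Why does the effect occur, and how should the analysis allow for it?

**Rationale.** In tilapia skin collagen, NHS:EDC ratios of 0.5 and 1 yield less range and poorer linearity than 0.1. We cannot assign a cause to this. Disrupted fibril assembly is a doubtful candidate, since those gels set by chemical crosslinking without detectable fibril formation. Whether the same ratio suits our bovine material is a question for calibration.

**Calibration.** We will fix the ratio at 0.1 and prepare 0.3 wt% gels in triplicate at final EDC concentrations of 22, 50 and 100 mM. Unneutralized collagen and aqueous EDC, NHS and NaCl will be mixed ice-cold, held overnight at 25 °C and washed in PBS six times, for 40 minutes each time. Rheometry at 37 °C after 24 hours must show storage modulus above loss modulus. Transparency will also be checked.

**Decision.** Stable gels approximating the tilapia values of 150, 800 and 1,500 Pa will be adopted. Failing that, doses will come from the bovine curve, with ratio and concentration retested if coverage is insufficient. Cell shape will be regressed on measured modulus.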